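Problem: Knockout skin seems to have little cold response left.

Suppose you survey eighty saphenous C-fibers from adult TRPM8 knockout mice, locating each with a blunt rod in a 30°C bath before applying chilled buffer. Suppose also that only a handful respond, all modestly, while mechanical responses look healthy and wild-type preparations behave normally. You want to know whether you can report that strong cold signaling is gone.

Search with cold before drawing that conclusion. A rod survey of this knockout can pass over mechanosensitive fibers whose cold discharge is about threefold that of ordinary responders.

Procedure:

1. Bring the bath to 33–35°C and turn up the flow.
2. Tease knockout filaments down to C-fiber activity and one to five mechanical fields apiece, using these to set the gain.
3. Search each filament with the rod and with a 1 cm³ ice cube, moved slowly just above the corium. Avoid contact, and look for prompt, vigorous firing.
4. Ring each spot, establish that it is a single unit, cool it to about 7°C over 60 seconds and check its mechanical response.
5. For units giving more than three spikes, compare count, peak rate, threshold and timing. The easily missed class starts near 32°C and fires about a quarter of its spikes in seconds 16–60, against over half for ordinary units.
6. Test each strong, adapting unit from 34°C and from 30°C, balancing which comes first.

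Reading the outcome:

- If the strong response is lost from 30°C, that baseline hides it. Redo your eighty-fiber prevalence sample at the warmer setting.
- If it survives both starts, chance omission of an uncommon class becomes the better candidate, and you should not count on warming alone.
- If ice contributes no new fibers over about 100 filaments, the rod is most likely adequate for mechanosensitive fibers at the baseline tested.

In every case, compute the responder percentage from rod-found units only, allowing that it could be an underestimate. Give ice findings separately as positive filaments per filament tested. Whenever ice does contribute strong responders, drop the claim that strong signaling is gone and try both searches at 33–35°C, equally thoroughly, in each genotype.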